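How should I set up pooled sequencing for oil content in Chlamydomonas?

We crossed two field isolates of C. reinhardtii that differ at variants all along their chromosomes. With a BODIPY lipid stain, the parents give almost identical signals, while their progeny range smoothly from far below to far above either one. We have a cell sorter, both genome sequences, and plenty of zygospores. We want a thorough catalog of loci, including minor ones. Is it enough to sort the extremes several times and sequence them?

Your parents match while their progeny overshoot both, which suggests that each isolate carries a mixture of oil-raising and oil-lowering alleles. Wherever opposite alleles sit close together, one meiosis seldom parts them, and the sorter sees only their small net effect. Repeated sorting keeps acting on that same net effect.

You will probably gain more by breeding two further generations first. For a close, equal and opposite pair, the visible share of each effect is about r(n + 1), where r is the recombinant fraction per meiosis and n counts meioses. Going from one to three roughly doubles it and improves resolution too.

1. Germinate the zygospores, induce gametes, mate them randomly in bulk, and germinate the resulting zygospores. Repeat the mating and germination once more. Remove unmated cells each round, keep the population large, and do not select on oil, which could eliminate useful alleles with their neighbors.
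2. Gather over a million haploid progeny. Use one mating type if you have a marker, and otherwise prevent mating, especially under nitrogen starvation.
3. Stain, adjust for cell size, and collect about 100,000 cells from each 5% tail.
4. Regrow and re-sort each pool toward its own extreme twice, provided this does not cost you a meiosis.
5. Sequence the pools, along with controls from before and after a sort that ignores the stain.
6. Score each variant with G = 2Σ O ln(O/E), comparing observed and expected counts of alleles by pool. Attach the sign of the frequency difference so that opposite neighbors don't merge.
7. Smooth with a tricube kernel and call peaks and troughs. Yeast uses about 40 kb, so rescale for your recombination rate. Set the cutoff using the ratio of control to experimental calls as your false discovery rate.
8. Confirm that an independent replicate matches better than permuted positions.

The support comes from yeast, and even there reports are mixed. Run first-generation progeny through the same pipeline and compare the number of reproducible peaks.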